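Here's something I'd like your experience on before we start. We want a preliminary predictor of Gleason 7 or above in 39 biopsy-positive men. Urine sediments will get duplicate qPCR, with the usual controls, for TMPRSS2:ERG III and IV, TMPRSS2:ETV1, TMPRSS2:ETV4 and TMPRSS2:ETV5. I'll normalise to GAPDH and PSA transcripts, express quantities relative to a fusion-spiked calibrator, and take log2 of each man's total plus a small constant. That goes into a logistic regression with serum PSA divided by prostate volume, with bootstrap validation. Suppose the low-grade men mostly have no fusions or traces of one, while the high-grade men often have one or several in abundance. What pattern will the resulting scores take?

I picture a tumour cell shed into urine, cut off from its tissue and slowly losing RNA while it waits to be spun. Its fusion is fixed in its genome, and its fusion and PSA transcripts are both androgen-driven, so normalisation should partly cancel losses. Leukocytes can add GAPDH, but I would expect such shifts to be severalfold, against a gap between traces and abundance of perhaps a hundredfold.

I also wonder whether summing over-rewards men with several fusions. Two equal markers add only one log2 unit, and even five add just 2.3, whereas a hundredfold difference spans nearly seven. Usually the largest marker will dominate, so summing might swap neighbours but would hardly create or reverse the pattern.

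I therefore expect most low-grade men to cluster at or just above the floor set by the constant, with low predicted probabilities, and the fusion-rich high-grade men to spread well above them. PSA density will separate men within each cluster. Some overlap will remain, because fusion-negative high-grade men sit at the floor and depend on PSA density alone. With 39 men, I would fix the constant near the detection limit beforehand and use penalised regression if separation is nearly complete.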